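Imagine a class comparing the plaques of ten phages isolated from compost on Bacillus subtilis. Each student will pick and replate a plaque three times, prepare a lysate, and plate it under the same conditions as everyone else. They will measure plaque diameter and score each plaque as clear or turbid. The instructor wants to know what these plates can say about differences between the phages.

Sequence and assemble each plated lysate before treating its plaque type as a trait of one phage. The reasoning starts with what a plaque is.

A plaque is a patch where bacteria have been killed, and its appearance does not identify what killed them. Replating is meant to leave one lineage, but it never tests whether it has. Among soil myoviruses grown on Paenibacillus, a stock can remain a mixture of two unrelated phages after three rounds. Such a stock can plaque clearly even though a close relative of one member plaques hazily. Whether the same mixing occurs in these Bacillus lysates has to be checked.

The check must therefore distinguish genomes. Assemble each lysate's complete read set from scratch. Given over 100-fold coverage of both, two unrelated phages come out separately. Inspect each well-covered contig and any suspect read alignments.

A single phage genome with no mixed bases justifies assigning the morphology to that phage. Anything more calls for attempted separation, verification and replating.

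The class should compare the single-genome lysates as phages and describe the others as stocks.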